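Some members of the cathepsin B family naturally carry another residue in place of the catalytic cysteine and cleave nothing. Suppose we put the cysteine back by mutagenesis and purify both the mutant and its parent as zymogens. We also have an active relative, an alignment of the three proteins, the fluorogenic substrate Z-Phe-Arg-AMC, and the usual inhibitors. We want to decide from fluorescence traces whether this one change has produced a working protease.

Begin with what generates a slope. At a fixed substrate concentration,

observed slope = blank + contaminant activity + k × E(t),

where E(t) is the processed enzyme surviving at time t and k is its activity per unit of enzyme.

Rescue means that k exceeds zero. An identically prepared parent should share the first two terms, so subtracting its slope isolates the third. Substrate blanks and a pepsin-only mock check those terms separately.

Processing raises E(t), while self-digestion can lower it within minutes. Therefore, activate with immobilized pepsin at pH 4 and room temperature, sampling densely in the first few minutes. Stop each sample with 10 µM pepstatin A, spin out the beads, and assay immediately. Start with 70 nM enzyme, 25 µM substrate, and 2 mM DTT in citrate-phosphate buffer. Scan pH and use initial slopes.

Inhibition measures something else:

residual activity = (inhibited slope − blank) / (vehicle slope − blank).

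This ratio depends on how readily the inhibitor binds and reacts. The paralog's other substitutions remain, so the ratio can be large even when k is positive. Demanding near-complete inhibition by 10 µM E-64 can thus reject a real enzyme, as can demanding DCG-04 labeling. Titrate E-64 from 0.01 to 100 µM for characterization, preincubating both inhibitor and vehicle for fifteen minutes so that decay does not masquerade as inhibition.

The decision follows. Call rescue when cleavage is reproducible, rises with processing and concentration, and is absent from parent and mock. Verify on a gel that the parent was processed and survived, then confirm with protein digestion in pepstatin and an independent preparation. Similar activity in the parent suggests contamination.

Evidence for resistance is narrow and its mechanism is unknown, so your titration may show full sensitivity.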